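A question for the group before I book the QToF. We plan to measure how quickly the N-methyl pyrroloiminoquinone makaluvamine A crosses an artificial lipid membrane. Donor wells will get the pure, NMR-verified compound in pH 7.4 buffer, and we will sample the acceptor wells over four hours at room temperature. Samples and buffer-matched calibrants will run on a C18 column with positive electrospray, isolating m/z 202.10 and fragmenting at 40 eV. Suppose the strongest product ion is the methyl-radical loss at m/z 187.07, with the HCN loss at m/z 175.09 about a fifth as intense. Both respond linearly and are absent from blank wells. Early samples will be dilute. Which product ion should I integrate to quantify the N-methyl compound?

Your early acceptor samples will be dilute, and m/z 187.07 gives about five times the signal of m/z 175.09. Both are linear and absent from blanks, so the stronger ion starts with the advantage. Let us see whether anything could make it report differently in an acceptor well than in a calibrant.

Losing a methyl radical is not very distinctive. An isomer methylated elsewhere could share both the precursor and that fragment, which would matter in a sponge extract. But you are adding one NMR-verified compound, and an artificial membrane has no enzymes to move its methyl group. Four hours in neutral buffer is unlikely to produce such an isomer, while hydrolysis or demethylation would change the precursor mass.

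Could a radical loss be too erratic for quantification? Protonated molecules usually shed closed-shell neutrals, but a conjugated ring system like this one can stabilize the resulting radical cation. At a fixed 40 eV, the fraction taking that route should be the same for samples and standards, and your linear response supports that.

The acceptor solution has also touched the membrane, which the calibrants have not. Traces of lipid or solvent could suppress ionization. However, this small, polar cation should elute from C18 well before the lipids, and the buffer salts are already matched. Suppression also happens before fragmentation, so it would reduce both product ions together. Choosing the HCN loss would offer no protection, and the same goes for compound sticking to the plate.

That leaves noise. A weaker ion can win if it sits on a much cleaner background, but your blanks show no interference at either mass. Using 175.09 would probably just cost you precision at the earliest time points, where you need it to establish the initial slope.

Integrate m/z 187.07 in a narrow accurate-mass window, and go ahead with the booking. Keep m/z 175.09 as a qualifier, checking that the ion ratio matches the calibrants wherever both are measurable, without rejecting early samples merely because the weaker ion is undetectable. I am very confident in that choice for this clean, single-compound experiment.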